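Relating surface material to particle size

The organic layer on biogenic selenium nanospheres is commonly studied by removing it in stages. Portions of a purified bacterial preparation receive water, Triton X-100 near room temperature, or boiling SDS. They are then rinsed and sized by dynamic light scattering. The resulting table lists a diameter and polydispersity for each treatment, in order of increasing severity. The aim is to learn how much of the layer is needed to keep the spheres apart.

Treatment severity is a poor scale for such a table. Spheres exposed to 2% Triton can clump more than those boiled in 10% SDS, despite keeping more of their lipid-rich layer. Which molecules leave probably matters more than how many. Replace the assumed scale with measurements.

1. From each of three batches, prepare an untreated control, a Triton portion, and SDS portions boiled for 0, 10 and 30 minutes. Purify and rinse them identically.
2. Assay lipid, protein and carbohydrate on resuspended pellets in triplicate, per milligram of dry particles. Calculate each loss as 1 − treated/untreated.
3. Separately determine size, polydispersity and zeta potential in water.
4. Search several electron micrographs for clusters, since high polydispersity makes scattering diameters unreliable.
5. Plot size against each component's loss, keeping the detergents distinct.

The SDS series may be flat or climb stepwise, even for the same strain, and nobody knows why. A flat series does not demonstrate an intact layer, nor does boiling guarantee bare selenium. Because laboratories disagree, treat both detergents' effects as predictions to test locally.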